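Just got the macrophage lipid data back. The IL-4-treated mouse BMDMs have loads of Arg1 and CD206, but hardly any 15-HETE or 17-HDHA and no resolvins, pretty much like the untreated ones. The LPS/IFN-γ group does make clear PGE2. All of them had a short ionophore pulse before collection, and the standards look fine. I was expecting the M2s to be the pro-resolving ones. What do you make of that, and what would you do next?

My best bet is that your cells have very little 12/15-lipoxygenase (Alox15), though a short ionophore pulse can also understate what polarized BMDMs can make. IL-4 induces ALOX15 strongly in human monocyte-derived macrophages, where much of that expectation comes from, but mouse BMDMs often express little even when Arg1 and CD206 are high. The PGE2 argues against a general sample handling failure, although it could have accumulated before the pulse and doesn't prove the ionophore worked.

First, look at 12-HETE and 14-HDHA in your existing data. The mouse enzyme favors these over 15-HETE and 17-HDHA, so they are better readouts. If they are flat too, run Alox15 qPCR and ideally a western blot, with resident peritoneal cells from naive mice as the positive control.

Then test the stimulus, collection losses and substrate supply together, since cultured cells also tend to be low in DHA. Use untreated BMDMs, BMDMs given 20 ng/mL IL-4 for 48 to 72 hours, and peritoneal cells. Give a million cells 2.5 µM A23187 for 15 minutes at 37°C in HBSS with calcium, with and without 10 µM arachidonic acid or DHA. Give parallel BMDMs 1% sterile-filtered Staphylococcus aureus-conditioned medium for three hours in PBS with 1 mM calcium chloride, which can yield more COX and LOX products. That advantage may not hold in every lab, so check it against your ionophore wells and a 1% uninoculated broth control, and confirm viability. Stop cells and buffer together with two volumes of cold methanol containing internal standards. Include conditioned medium and substrate without cells, because autoxidation produces these same hydroxy fatty acids.

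If conditioned medium brings the products up, use it for profiling, though that alone doesn't show Alox15 made them. If added fatty acid rescues the BMDMs, substrate supply was limiting. If only the peritoneal cells make products, the BMDMs probably lack the enzyme activity. If even the peritoneal cells fail, check the ionophore, calcium and extraction recovery.

If you need this pathway and the BMDMs stay flat, switch to resident peritoneal macrophages or human monocyte-derived macrophages given IL-4 for 48 hours. Even there, resolvins may be very low or undetectable, so I'd make the monohydroxy products your main endpoint. And if your real question is whether these cells behave in a pro-resolving way, measure efferocytosis directly, since neither M2 markers nor missing resolvins settle that.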